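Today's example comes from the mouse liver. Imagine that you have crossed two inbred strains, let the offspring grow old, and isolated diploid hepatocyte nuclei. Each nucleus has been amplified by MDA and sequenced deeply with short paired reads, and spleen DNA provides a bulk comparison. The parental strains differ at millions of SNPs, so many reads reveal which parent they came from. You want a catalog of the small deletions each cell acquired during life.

A hasty catalog could miss nearly a third of the real deletions you can phase. Its author would reason that a deleted maternal chromosome cannot yield intact maternal reads, and reject every exception. But we see chromosomes through an aligner, and its mapping and clipping mistakes make some deleted molecules look intact.

So, given at least two maternal deletion reads, forgive one intact-looking maternal read. Reject the site if there are two, or if any paternal read shows the deletion. The same holds with the parents swapped.

After filtering against spleen and for inverted pairs and retained heterozygosity, you must pay for that leniency. In each cell, divide the number of candidates with c supporting reads by the number of positions with c phaseable reads. Fit this rate as k1 + k2·exp(−k3(c−2)), keeping all parameters nonnegative. Real events form the plateau, while artifacts fade. Take the lowest threshold at which the fading term makes up under a tenth of the rate, summing both from that threshold upward. Drop cells that show no decay or cannot be fitted.

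The allowance may transfer imperfectly to mice, so compare recovery of known strain deletions with zero and one exception.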